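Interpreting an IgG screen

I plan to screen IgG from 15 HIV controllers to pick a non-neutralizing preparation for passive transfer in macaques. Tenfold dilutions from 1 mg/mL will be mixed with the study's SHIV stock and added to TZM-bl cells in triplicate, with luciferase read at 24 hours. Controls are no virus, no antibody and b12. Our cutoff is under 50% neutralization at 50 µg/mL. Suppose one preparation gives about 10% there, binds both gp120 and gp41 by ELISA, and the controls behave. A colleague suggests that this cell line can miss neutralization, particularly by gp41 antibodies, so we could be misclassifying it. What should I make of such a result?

I'll start with what goes into the well. Only a small part of this polyclonal IgG recognizes Env, and only the part that binds functional spikes can block entry. ELISA also detects antibodies to monomeric gp120 and postfusion gp41, which are common after infection and mostly non-neutralizing. Binding both proteins is therefore quite compatible with 10% inhibition.

Next the mixture meets the cells, where my colleague's concern has some basis. TZM-bl cells have abundant CCR5 and lack Fc receptors, and they can understate the potency of some antibodies to the membrane-proximal region of gp41. The b12 control, which targets gp120, doesn't test that. But potent antibodies of that kind generally still register in TZM-bl cells, and they are rarely a major part of the gp41 response. To move from 10% to 50% would take roughly a ninefold potency gain on a simple inhibition curve, and 10% is itself within ordinary noise. Nothing here suggests such a hidden activity.

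Virus that enters then makes Tat, which drives luciferase. Reading at 24 hours gives less signal than at 48, but well-separated controls settle that. Fc-mediated killing goes unmeasured, but it is separate from neutralization.

I would classify this preparation as Env-binding and non-neutralizing against this SHIV stock by the stated cutoff, and keep it as a candidate. I'd report the highest concentration's result too, since plasma levels after transfer may exceed 50 µg/mL. A primary-cell assay would be optional support, as gp41 binding alone gives me no reason to reclassify it.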